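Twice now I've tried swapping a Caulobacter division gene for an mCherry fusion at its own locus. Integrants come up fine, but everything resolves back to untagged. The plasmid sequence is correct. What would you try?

My best bet is that the fusion doesn't work well enough to be the only copy. Many division proteins tolerate tags poorly, and FtsZ is the classic example. Integrants can survive because they retain an untagged copy, but cells that resolve to the fusion alone are lost.

The other likely cause is biased recombination. If one homology arm is much longer, both crossovers tend to happen there, restoring wild type. Aim for matched arms of 600 to 1,000 bp, identify integrants from each side by junction PCR, and resolve both kinds. Grow them overnight without selection, plate on PYE with 3% sucrose, and screen about 50 colonies each. Include the small, late ones, and try a set at room temperature, where a marginal fusion may work. Also check that the insertion doesn't disrupt an overlapping gene or its ribosome binding site.

Before recloning, look at your integrants under the microscope. Filamentation or diffuse fluorescence points to a bad fusion, although midcell localization doesn't prove function. The more decisive test is to repeat the resolution with an untagged copy expressed from the xylX or vanA locus. If tagged clones now appear and divide poorly without inducer, the fusion can't do the job alone.

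In that case, I'd move the tag to the other terminus, if topology allows, with a flexible linker of 10 to 20 residues, and build an msfGFP version alongside it. Keep mCherry or a superfolder protein for anything periplasmic. If both ends make important contacts, try inserting the tag into a poorly conserved loop or linker.

If you mainly need localization, leave the native gene alone and express the fusion from xylX or vanA, as is routine for FtsZ. Start with 0.03 to 0.3% xylose or 0.5 mM vanillate for one to two hours, and use the lowest induction that gives a clear signal with normal cell length.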